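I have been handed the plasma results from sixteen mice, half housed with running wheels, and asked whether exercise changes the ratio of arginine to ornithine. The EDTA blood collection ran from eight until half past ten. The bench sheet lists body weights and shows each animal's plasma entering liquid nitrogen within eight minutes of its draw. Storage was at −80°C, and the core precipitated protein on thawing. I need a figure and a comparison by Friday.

A session that long would worry me if whole blood had waited for a final spin. Two hours, even on ice after a clean draw, can take mouse arginine below 20 µM and ornithine above 150 µM, probably through arginase. Here, though, each plasma was separated and frozen within minutes, so that wait never occurred. I can analyze the values as they stand. I will divide arginine by ornithine for each mouse, plot the individual ratios, and report the difference between groups with its confidence interval.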